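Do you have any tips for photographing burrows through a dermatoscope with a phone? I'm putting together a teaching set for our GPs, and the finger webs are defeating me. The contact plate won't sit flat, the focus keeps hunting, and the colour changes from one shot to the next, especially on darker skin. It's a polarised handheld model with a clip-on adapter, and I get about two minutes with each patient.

For finger webs, I'd retract or remove the contact plate if your model allows, and shoot polarised without contact. Spread the fingers and brace your hand against the patient's. If the plate is fixed, bridge the gap with ultrasound gel or use a small contact tip.

- Lock focus and exposure with a long press, then move slightly until sharp. Disable automatic macro switching, which makes phones jump between lenses.
- Fix white balance against a grey card under the dermatoscope's light using a manual camera app, and dim the room.
- On darker skin, lower exposure if the image looks washed out. Try a nonpolarised shot too, as burrow scale often shows better.

Set up beforehand, then take a context photo and several close shots. Wrists often give the clearest teaching images.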